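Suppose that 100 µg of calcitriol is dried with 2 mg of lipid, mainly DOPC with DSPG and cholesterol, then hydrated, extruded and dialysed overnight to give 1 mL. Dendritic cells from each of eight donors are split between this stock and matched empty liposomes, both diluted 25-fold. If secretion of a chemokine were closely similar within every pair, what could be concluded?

Model answer: Differences between donors might seem to mask an effect, but each donor supplies its own control.

A negative result from a purified carrier raises another question, since a carrier that rejects its cargo reaches the cells almost empty. This happens to calcitriol in DSPC/cholesterol liposomes, which retain about 2% regardless of charge, probably because their saturated chains leave it little room. An apparent lack of activity could then reflect a dose of only 0.2 µM.

That explanation requires a bilayer built mainly of saturated lipid. This one is built on unsaturated DOPC, which gives similar size and zeta potential but retains about 60%. The stock should be near 145 µM and the cultures near 6 µM. The ordinary reading therefore stands: at a dose of several micromolar, this liposomal calcitriol has no detectable effect on secretion of the chemokine under these conditions.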